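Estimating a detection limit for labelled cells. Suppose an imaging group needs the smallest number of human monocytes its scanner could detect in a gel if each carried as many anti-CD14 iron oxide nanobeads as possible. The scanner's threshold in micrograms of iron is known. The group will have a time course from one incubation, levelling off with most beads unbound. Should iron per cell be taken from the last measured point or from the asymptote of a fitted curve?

Neither choice is safe, since both estimate the same first plateau. For one 150 nm bead product on monocytes and T cells, that plateau can lie at only a third to a half of the attainable load, with about 95% of the beads free. If the group's beads behave similarly, its minimum cell number would come out two to three times too high.

The better input comes from successive incubations. Start with 16 µg of beads per 10^6 cells in 100 µL of PBS with 5% BSA, for 30 minutes at 4 °C, mixing every 10 minutes. Pellet and repeat with 48 µg, and then with 16 µg each time. Measure washed cells after every round, and subtract antigen-negative controls so that accumulating background is not mistaken for gain. Another product may need a different number of rounds, so include a spare round and a higher dose. Whether one incubation matched for total dose and time would do as well is unknown.

When specific iron per cell stops increasing, divide the scanner's threshold by that value and use the result as the best-case detection limit.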